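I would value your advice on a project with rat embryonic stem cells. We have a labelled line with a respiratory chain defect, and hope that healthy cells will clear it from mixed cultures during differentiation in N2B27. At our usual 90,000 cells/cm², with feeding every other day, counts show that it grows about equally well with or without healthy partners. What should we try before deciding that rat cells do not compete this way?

Most people would add more cells or feed less often to sharpen the contest. In differentiating mouse ES cells, however, scarcity favours the defective cells. They depend on a stress response that extracellular L-proline turns off, and they are removed most efficiently from sparse cultures. Crowding probably spares them by draining proline. Even in mouse, labs have had mixed outcomes, so treat this as a prediction to test in rat.

Begin by comparing your present density with 40,000, 20,000 and 10,000 cells/cm², each with pure cultures at the same total. Switch to daily changes of equal volume, with proline near 0.2 mM. Avoid a large excess, which can itself be toxic.

Count at days three and four, and later if your cells differentiate more slowly. Express the defective line's yield per defective cell seeded, divide the mixed value by the pure value, and subtract that ratio from one. Disregard densities at which pure cultures struggle.

If elimination emerges, see whether 48 hours without proline, starting on day one, prevents it. Rescue with restored ATF4 would suggest that rat cells share the mechanism.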